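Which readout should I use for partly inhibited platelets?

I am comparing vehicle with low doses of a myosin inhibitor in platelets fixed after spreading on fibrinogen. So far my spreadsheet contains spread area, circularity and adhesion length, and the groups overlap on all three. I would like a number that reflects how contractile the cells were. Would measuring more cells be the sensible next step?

Best answer: Overlapping shapes arise because platelets apparently need little myosin activity to assemble full-length adhesions. Partial inhibition mainly loosens their contents, so more length measurements will help little. Switch to super-resolution, with identical staining and acquisition across groups. Group STORM vinculin localisations using DBSCAN, expecting bigger nanoclusters with fewer localisations per area. With STED, divide background-corrected actin intensity, integrated across a bundle, by bundle width, and take each cell's median myosin IIA cluster intensity. Both should drop. Support for these indirect readouts is still thin, so cross-check them with micropost forces.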